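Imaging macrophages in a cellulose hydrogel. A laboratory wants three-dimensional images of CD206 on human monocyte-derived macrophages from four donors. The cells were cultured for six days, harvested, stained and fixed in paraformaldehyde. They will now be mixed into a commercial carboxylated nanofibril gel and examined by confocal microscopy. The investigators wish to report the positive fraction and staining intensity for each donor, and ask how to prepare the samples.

The carboxylated gel is a reasonable choice. Fibril chemistry becomes important when living monocytes spend days in the gel and the material is expected to induce CD206 without cytokines. In that setting, phosphorylated fibrils give roughly twice the positive fraction of carboxylated ones. These macrophages, however, were stained and fixed before meeting the gel. They can no longer change their expression, so the gel only has to hold them still and transmit light. Ordinary mounting practice applies.

First, wash away the fixative with PBS, add a nuclear counterstain, and resuspend the cells in a small volume. Protect them from light throughout.

Second, prepare the gel according to the supplier's directions, at a concentration that stops cells from settling during a scan. Mix the cells in slowly with a positive-displacement pipette, avoiding bubbles. Transfer a thin layer to a coverslip-bottom dish and cover it to prevent drying.

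Third, mount unstained cells and an appropriate negative staining control in the same way. Include a cell-free portion of gel to reveal any background fluorescence or scatter from the material.

Fourth, set laser power and detector gain on the brightest sample so that no pixels saturate, and retain those settings for all donors. Collect stacks from several fields chosen using the nuclear channel. Keep to the same depth range, since signal weakens farther into a scattering sample.

Fifth, outline individual cells, subtract local background, and set the positivity threshold from the negative control. Divide the number of positive cells by the total counted, and report this with the median intensity for each donor. Treat donors, rather than fields, as the biological replicates.

Any real differences in CD206 arose before mounting. Buying phosphorylated gel would do nothing to raise the positive fraction in these samples.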